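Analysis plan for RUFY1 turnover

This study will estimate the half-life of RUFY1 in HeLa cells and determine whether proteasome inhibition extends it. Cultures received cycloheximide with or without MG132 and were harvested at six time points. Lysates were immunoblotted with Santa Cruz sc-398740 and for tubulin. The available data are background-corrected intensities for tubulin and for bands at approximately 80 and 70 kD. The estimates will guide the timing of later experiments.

Decay will be fitted to the 80 kD band alone, normalized to tubulin and time zero. The half-life, ln(2)/k for decay constant k, will be reported for long-isoform RUFY1. The 70 kD band matches the short isoform in size but is non-specific with this antibody, remaining after RUFY1 knockdown in HeLa. If stable, it would give summed intensities a false plateau and lengthen the apparent half-life. Because evidence for this assignment is limited, a knockdown of all isoforms will be blotted with our antibody lot before fitting.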